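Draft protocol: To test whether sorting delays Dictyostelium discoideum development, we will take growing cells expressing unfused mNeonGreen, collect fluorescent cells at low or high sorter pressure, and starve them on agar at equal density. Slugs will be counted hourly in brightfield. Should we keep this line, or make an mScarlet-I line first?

Comments: This carries a label through differentiation, when cells may eliminate proteins they previously kept. Indeed, mNeonGreen with a free C-terminus can largely disappear in slugs, probably through degradation. Evidence across labs is mixed, so anyone measuring slug fluorescence should check it, and consider Achilles or an mNeonGreen-first fusion.

To mislead, however, fading must affect something that is measured. Here fluorescence has finished its job before starvation, and a dark slug is as countable in brightfield as a bright one. Keep the existing line.

1. Sort growing cells at both pressures, using the same gate.
2. Wash and plate them at equal density.
3. Count slugs hourly in brightfield and compare their timing.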